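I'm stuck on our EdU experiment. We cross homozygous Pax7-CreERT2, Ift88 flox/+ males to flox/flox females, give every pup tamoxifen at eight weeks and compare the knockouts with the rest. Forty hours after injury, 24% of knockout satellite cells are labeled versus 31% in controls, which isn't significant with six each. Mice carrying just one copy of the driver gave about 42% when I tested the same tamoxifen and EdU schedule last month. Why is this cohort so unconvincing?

Your cross produces no Ift88 wild-type controls. Assuming the mothers lack Cre, every pup has one driver copy and is either flox/flox or flox/+, so tamoxifen makes your controls heterozygous in satellite cells. I'd consider three explanations:

1. Most likely, your controls are partly affected. Losing one Ift88 allele in satellite cells can reduce both ciliation and regeneration, shrinking the apparent knockout effect. Your 42%, 31% and 24% fit that pattern, although how much one allele changes EdU labeling is uncertain, so this needs testing.

2. Last month's 42% may reflect a different background, injury or staining batch. Littermates processed together will settle that.

3. Deletion or cilia loss may be incomplete. Check recombination in sorted cells and ARL13B staining on Pax7-positive cells in uninjured muscle, using saved tissue if possible. Score the percentage ciliated per mouse in each genotype to catch partial loss. If cilia persist in knockouts despite deletion, lengthen the washout.

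Next, cross the same males to flox/+ females. This gives +/+, flox/+ and flox/flox littermates at 1:2:1, all with one driver copy. Give all tamoxifen, score blind, and make knockout versus +/+ the primary comparison, keeping heterozygotes separate. If +/+ mice reach about 42% while heterozygotes stay near 31%, your controls were masking the effect.

If both sit near 31%, the knockout effect is modest at best and six mice is too few. Detecting seven points with a standard deviation of seven takes about 17 per group. Keep injury-to-harvest timing exact, because labeling rises steeply around forty hours.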